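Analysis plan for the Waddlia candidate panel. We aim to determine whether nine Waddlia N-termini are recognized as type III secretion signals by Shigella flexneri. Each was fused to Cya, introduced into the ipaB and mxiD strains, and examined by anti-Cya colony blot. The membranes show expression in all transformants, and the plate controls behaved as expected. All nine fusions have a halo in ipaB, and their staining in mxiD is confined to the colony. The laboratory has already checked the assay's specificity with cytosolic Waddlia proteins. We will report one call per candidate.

The usual analysis takes calls directly from the colony membranes, and its flaw is that a secreted fusion can be well expressed yet produce no halo. Whenever a candidate lacks a halo, it therefore needs a liquid-culture test, with the supernatant band weighed against expression, before it can be called negative.

This panel contains no such candidate. All nine have an ipaB-specific halo, which is sufficient for a positive call, so we will score the membranes as usual without adding liquid cultures.

1. We will archive the paired ipaB and mxiD images with their plate controls. The absence of halos in mxiD supports release through the type III apparatus.
2. We will record "signal" for each of the nine fusions and list the colony blot as the supporting assay.
3. We will cite the existing cytosolic-protein controls as the check on false positives for this organism.

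The report will conclude that Shigella recognizes these nine N-termini. Whether Waddlia delivers the full proteins to its host is outside the scope of these data.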